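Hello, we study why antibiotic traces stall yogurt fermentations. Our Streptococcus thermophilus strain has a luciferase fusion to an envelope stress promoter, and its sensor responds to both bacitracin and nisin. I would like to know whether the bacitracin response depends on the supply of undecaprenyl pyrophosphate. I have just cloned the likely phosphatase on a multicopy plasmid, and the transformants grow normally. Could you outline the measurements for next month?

Your most useful tool is nisin, because it triggers the same sensor but binds lipid II. Surplus phosphatase can cut reporter output by half across different drugs, and normal growth does not exclude this. Neither does an inactive enzyme control, since catalysis itself may upset the pathway.

1. Delete the main phosphatase, if the cells tolerate it, and make a complemented strain. Building up the target may be more revealing than draining it.
2. Give every strain a full subinhibitory series of each drug, including zero. Record light per OD at an early steady state.
3. Note the raw plateaus, then express each curve as a percentage of its own range.
4. Fit y = 100/(1 + (EC50/dose)^h) for midpoint EC50 and slope h. Use an extra sum-of-squares F test to ask whether strains need separate midpoints.

If only the bacitracin midpoint moves, with shape preserved, target dependence is supported. If both plateaus sink and the scaled curves coincide, the effect is general.

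This approach rests on Bacillus subtilis, and results elsewhere are uneven. Check that complementation reverses any shift in your strain.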